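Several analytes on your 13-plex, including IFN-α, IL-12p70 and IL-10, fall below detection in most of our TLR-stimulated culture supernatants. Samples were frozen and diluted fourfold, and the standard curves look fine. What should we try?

Try the supernatants neat and at twofold first, since these analytes are often scarce and fourfold dilution can put them below detection. Keep a diluted well for abundant cytokines such as IL-6. Use a once-thawed, spun aliquot, and spike some standard into one sample. Recovery of roughly 70 to 130% argues against matrix interference.

If they remain undetectable while IL-6 or TNF is strong, the cultures probably made little. IFN-α generally needs pDCs with TLR7 or TLR9 stimulation, IL-12p70 often needs IFN-γ priming, and IL-10 is best measured around 24 hours. For PBMCs, try 1 to 2 million cells/mL, with CpG-A and IFN-γ plus LPS or R848 as positive controls.

If everything is low, check viability and agonist activity. For real but faint responses, use a high-sensitivity single-analyte assay.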